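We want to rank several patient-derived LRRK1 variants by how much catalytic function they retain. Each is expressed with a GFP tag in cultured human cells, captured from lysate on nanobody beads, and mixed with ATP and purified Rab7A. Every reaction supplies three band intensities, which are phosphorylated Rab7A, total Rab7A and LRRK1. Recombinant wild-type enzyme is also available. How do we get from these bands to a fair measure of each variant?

Prepare the lysates in 0.3% CHAPS, wash without Triton, and normalize phosphorylation to the kinase recovered. The reason follows from what produces the bands.

Let E be the amount of captured LRRK1, a its activity per molecule before lysis, and f the fraction of that activity surviving isolation. While substrate remains plentiful, the ratio of phosphorylated to total Rab7A, P/T, after a fixed time is proportional to E × a × f. Specific activity, (P/T)/E, therefore measures a × f. Dividing by E corrects for yield but leaves f untouched.

Detergent changes f. The customary 1% Triton X-100 gives normal E but low f, so even a healthy variant can look feeble. CHAPS, or the costlier 1% digitonin, keeps activity nearer the recombinant level. Support for this is still slim, so gauge the loss by comparing (P/T)/E for wild type in each detergent against recombinant enzyme, with kinase-inactive LRRK1 defining background.

For direct blots of cellular phospho-Rab7A, f drops out because phosphorylation preceded lysis. Triton suits that readout, as it extracts roughly twice as much Rab7A.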